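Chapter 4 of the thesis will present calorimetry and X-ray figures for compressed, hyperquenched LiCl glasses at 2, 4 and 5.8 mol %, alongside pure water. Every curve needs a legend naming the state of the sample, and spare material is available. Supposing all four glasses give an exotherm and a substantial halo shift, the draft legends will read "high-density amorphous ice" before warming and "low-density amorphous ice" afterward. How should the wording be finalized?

Exotherms and halo shifts arise when a dense glass switches form abruptly, but also when it loosens continuously, as hyperquenched 5.8 mol % LiCl appears to do. Legends will therefore depend on whether each dense glass retains its own glass transition.

All samples, including water, will be annealed to 175 K at 1.9 GPa, brought to 0.15 GPa at 140 K, and quenched to 77 K. First scans at ambient pressure and 30 K/min will be inspected near 120 K. A step is expected there through 4.3 mol %, but outcomes differ among laboratories, so each composition will be checked against water. Large 140 K rescan steps will not determine any label. Diffraction during warming will show whether each halo jumps or drifts.

Is this certain to identify the mechanism? Distinct glass transitions are dependable grounds for a polyamorphic label. A missing step with a drifting halo makes relaxation likely without proving it, since overlapping halos could hide a sharp change.

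Samples with distinct transitions will keep the draft legends. Those with one large step and drift will read "densified" and "probably relaxed". Any others will read "before warming" and "after warming".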